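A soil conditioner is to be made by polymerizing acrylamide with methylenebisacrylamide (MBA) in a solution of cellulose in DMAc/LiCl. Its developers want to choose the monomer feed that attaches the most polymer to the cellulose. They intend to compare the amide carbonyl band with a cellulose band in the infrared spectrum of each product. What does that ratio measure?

The usual approach is to precipitate in water, wash, and attribute the amide band to grafts. This assumes that unattached polymer washes away, but crosslinked polymer cannot dissolve.

Let P be the amide absorbance from separate particles, Q that from all other polymer, and C the cellulose absorbance. Direct precipitation gives (P + Q)/C. Removing the particles gives Q/C. Provided little cellulose leaves with them, their share of the signal is about 1 − (separated ratio / direct ratio).

With DMAEMA/MBA in this solvent, at cellulose:DMAEMA molar ratios of 1:3 and 1:5, particles account for most of the signal. Acrylamide may behave differently, so measure both ratios.

Halve a few millilitres of reaction mixture and precipitate one half directly. Dilute the other fivefold with DMAc/LiCl, centrifuge for 10 minutes at 1,448 × g, and filter the supernatant through a 10–16 µm sinter before precipitating. Wash and dry both alike. Even Q may come from fine gel or entangled chains.

If the ratios agree and dark-field microscopy finds no particles in the filtrate, use direct precipitation. If the separated ratio is much lower, separate every sample before comparing feeds, and also report any pellet with cellulose bands.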